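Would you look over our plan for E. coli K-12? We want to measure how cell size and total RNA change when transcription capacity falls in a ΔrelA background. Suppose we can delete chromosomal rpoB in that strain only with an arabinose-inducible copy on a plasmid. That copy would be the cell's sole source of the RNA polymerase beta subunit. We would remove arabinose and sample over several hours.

Depletion is the right design. It deserves a second thought when the only evidence for lethality is that a mutant was hard to build. Vibrio cholerae O395 Δhnox ΔnosP, for example, needs a plasmid during construction but grows well after being cured. Your plasmid provides the only beta subunit, and E. coli cannot transcribe its genes without it. There is no viable null to isolate.

Maintain the strain with antibiotic and just enough arabinose for normal growth. Wash exponentially growing cells and divide them between media with and without inducer, keeping selection in both. Dilute as needed so that entry into stationary phase doesn't imitate the effect you want.

At each time point, record optical density, image the cells, extract RNA and measure remaining RpoB by immunoblot. Expect a delay while existing polymerase is diluted by growth. Run the same construct in a relA-positive background to see what relA contributes.

Proceed with the washout, and plot cell size and RNA content against the amount of RpoB left.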